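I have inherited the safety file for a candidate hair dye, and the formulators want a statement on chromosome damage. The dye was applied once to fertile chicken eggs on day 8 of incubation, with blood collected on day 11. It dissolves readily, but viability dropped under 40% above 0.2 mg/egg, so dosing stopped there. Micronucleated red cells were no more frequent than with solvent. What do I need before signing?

The routine move would be to write "negative up to the maximum tolerated dose". My trouble is that day-8 embryos can die at doses too small to induce micronuclei, which is how benzo[a]pyrene gets missed. Strong toxicity under 1 mg/egg with flat counts means I need a retest with one application on day 9.

What matters most is new range-finding. The older embryos may tolerate about two to ten times as much, and reusing my old doses would throw that away. I will dose the inner shell membrane on day 9, go past 2 mg/egg, and find the highest dose leaving at least 40% viable, within solubility and the 100 mg/egg ceiling.

Could I spread applications over days 8, 9 and 10 instead? That might raise the total, but it has no demonstrated advantage for detection, so I will keep to one.

For the main run I need at least three doses reaching the new limit, plus solvent and positive controls. Toxic doses get up to 18 eggs. Bleeding stays on day 11, and I will score 1,000 erythrocytes in each of six viable eggs per group.

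Each count x becomes √x + √(x+1) before I average. The run is valid if the solvent mean is no higher than its historical mean plus two standard deviations, and the positive control reaches its own historical mean minus two.

I will flag any mean above the historical solvent mean plus four standard deviations, or a one-sided umbrella Williams test with P < 0.05. To call the dye positive, I also need the increase to exceed the historical range and be dose-dependent or reproducible.

Support for the later schedule is thin, and the reason for the extra tolerance is unknown. My range-finder will show whether this dye gains any room. The signature waits.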